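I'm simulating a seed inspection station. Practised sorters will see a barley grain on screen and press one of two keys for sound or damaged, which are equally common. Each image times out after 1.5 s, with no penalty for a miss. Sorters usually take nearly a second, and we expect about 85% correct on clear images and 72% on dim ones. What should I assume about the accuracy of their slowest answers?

Most people would first simulate a fixed-bound diffusion model with drift variability and discard everything after 1.5 s. That makes accuracy level off above chance, and can put the endpoint about 20 percentage points too high. People who know a window appear to demand less evidence as it closes, even when missing it costs nothing. Their last answers are nearly guesses.

Give both curves an early peak, then a gradual decline to roughly 50% at 1.5 s. Clear images start higher and so fall further. Assume very few timeouts, around 1% or less. To generate trials, add the same rising urgency signal to both evidence accumulators, so that almost no net evidence is needed at the end.

This pattern comes from motion judgments, and laboratories disagree about it, so pilot it with your grains. Count timeouts, fit each sorter's accuracy against response time with a two-segment logistic curve, and read it at 1.5 s. Repeat that fit on fixed-bound simulations to make sure it doesn't reach chance there too. Drop the assumption if sorters often miss the window.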